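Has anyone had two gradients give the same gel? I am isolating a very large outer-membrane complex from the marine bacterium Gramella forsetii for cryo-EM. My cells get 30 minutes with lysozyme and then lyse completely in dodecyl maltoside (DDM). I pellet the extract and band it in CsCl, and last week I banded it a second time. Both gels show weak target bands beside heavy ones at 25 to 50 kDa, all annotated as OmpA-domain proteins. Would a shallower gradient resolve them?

Best answer: Free proteins of that size barely sediment in a short ultracentrifuge run, so yours must be riding on something bigger. Since they all have a wall-binding domain, the likely carrier is peptidoglycan that escaped digestion in the whole cells. Complete lysis does not rule that out, and a shallower gradient would leave the carrier intact.

Break it up once the detergent has uncovered it. Start with DDM lysis, clear the debris, and collect the pellet at roughly 140,000 × g for 40 minutes. Give that pellet 15 minutes at 37 °C, fully resuspended, with 0.5 mg/mL lysozyme and 5 mM EDTA in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM and protease inhibitors. Now spin it just as hard again before going to CsCl. Your complex should come down while the detached proteins stay up.

The mechanism is plausible but unproven, so run your current method on half of the same batch. Load the second-spin supernatant on the gel too, because that is where the heavy bands should turn up.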